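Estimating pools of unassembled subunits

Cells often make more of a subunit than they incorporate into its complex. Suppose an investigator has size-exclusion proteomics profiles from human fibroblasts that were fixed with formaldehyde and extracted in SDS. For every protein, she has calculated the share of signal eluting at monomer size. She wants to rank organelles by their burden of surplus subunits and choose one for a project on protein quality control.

Verify crosslinking in each compartment before counting any monomer signal as surplus. That signal includes both subunits that were free in the cell and subunits that SDS released from unlinked complexes. Even 6% formaldehyde for 30 minutes can leave 28S mitoribosomal proteins and most of Complex I monomeric while preserving many cytosolic and membrane assemblies. An unchecked ranking could thus put mitochondria first for purely technical reasons.

Choose well-established complexes from each location, treating the matrix and matrix-facing structures separately from the rest of the mitochondrion. Using standards run in SDS, express each subunit's peak mass as a multiple of its monomer mass. Suspect dissociation when a whole complex gives values near one. A high median pairwise Pearson correlation is no defense, since monomers of similar size travel together.

Next, fractionate a native extract. Wherever a suspect complex proves intact, estimate its free pool from the native profiles and remove it from the fixed-sample ranking. The matrix warning rests on few examples, so check other matrix complexes individually.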